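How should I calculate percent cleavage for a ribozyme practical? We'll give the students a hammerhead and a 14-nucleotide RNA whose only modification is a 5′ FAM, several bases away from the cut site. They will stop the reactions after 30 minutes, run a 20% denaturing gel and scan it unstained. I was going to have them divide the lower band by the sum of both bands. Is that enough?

Yes. Subtract local background from each band and use P/(P + S), where P is the labelled fragment and S is the full-length RNA.

An extra step is needed when the two species give different amounts of light per molecule. That happens with FAM–BHQ1 substrates, where cutting separates the dye from a quencher. One such probe is a little over half as bright as its product on a denaturing gel, so neither raw intensities nor an assumption of strong quenching gives the right answer. People using those substrates need to measure the brightness ratio in their own gel.

Your RNA carries FAM alone. Each full-length molecule and each visible fragment has one dye with the same neighbouring bases, and there is no quencher to lose. You can treat the bands as equally bright per molecule. The other fragment is unlabelled and doesn't enter the sum.

Have the students include a no-enzyme lane to locate the full-length band and keep the scan below saturation. Small loading differences cancel within each lane. Put your formula in the handout as it stands.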